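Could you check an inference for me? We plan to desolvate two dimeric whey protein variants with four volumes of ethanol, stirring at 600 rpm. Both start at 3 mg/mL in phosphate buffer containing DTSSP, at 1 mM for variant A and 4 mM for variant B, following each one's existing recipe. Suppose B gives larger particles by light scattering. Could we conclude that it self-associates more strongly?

Your samples receive different amounts of a fixative while they are still assembling. Anything that makes passing contacts permanent can build a structure as well as preserve it, because clusters that would have parted stay joined.

Here B gets four times the dose. It could therefore come out larger even if the variants associate identically, and you would credit the protein with an effect of the recipe. For whey proteins this is a suspicion. With a small tetramer, though, more DTSSP during ethanol desolvation gives larger particles instead of arresting growth, probably by bridging, and leaving it out gives the smallest.

So desolvate both variants without it. Pellet at 15,000 × g for 15 minutes and sonicate into 1 mL of amine-free buffer per starting millilitre. Only then add DTSSP to 5 mM, stir for an hour at 4 °C, and quench with 30 mM Tris. Measure recovery, since unfixed cores may redissolve, and size replicate batches in the same buffer. If unequal early dosing caused the gap, it should close.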